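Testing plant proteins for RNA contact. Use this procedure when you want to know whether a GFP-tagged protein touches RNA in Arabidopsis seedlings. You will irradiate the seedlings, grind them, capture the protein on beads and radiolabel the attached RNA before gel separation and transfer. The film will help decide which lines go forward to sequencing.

1. Probe the radioactive membrane for GFP, because minor forms can carry the label. Plant lysates can generate labeled fragments, while evidence for slower forms is limited to unquantified gels of one yeast protein.
2. Compare each GFP band with untagged and unirradiated controls, since convincing label is absent from both.
3. Compare direct denaturing lysis with a lysate time course, especially for faster bands, because forms that accumulate probably reflect handling.
4. Advance lines with convincing label on any tagged species, even if the main band is blank, since it may just label inefficiently.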